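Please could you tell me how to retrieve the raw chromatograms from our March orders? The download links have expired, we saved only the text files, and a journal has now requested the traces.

The quickest route is to email the sequencing service's support team and ask them to reissue the March chromatograms as .ab1 files. Links often expire before the data are deleted, but retention periods vary, so write today. It's also worth checking the order history in your online account, if you have one, as downloads may still work there.

Include the order numbers, approximate dates, account holder's name, sample and primer names, and the journal's deadline. The original results emails or invoices should show the order numbers, and attaching your text files will help staff match the reads. Ask for any repeat runs too, and for a search of archived data if the orders are no longer online.

Meanwhile, search your Downloads folders, shared drives and colleagues' email for .ab1 and .zip files from March. Text files often arrive in the same zip archive as the traces, so you may still have them.

Chromatograms cannot be rebuilt from text. If the originals are gone, resequence the stored PCR products or plasmids in both directions, or amplify again from the original DNA, and tell the editor that these are new traces. If no material remains, explain that and offer the sequence files and order records.

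Before submitting, open each trace in Chromas or SnapGene Viewer and check that it supports the sequence in your manuscript.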